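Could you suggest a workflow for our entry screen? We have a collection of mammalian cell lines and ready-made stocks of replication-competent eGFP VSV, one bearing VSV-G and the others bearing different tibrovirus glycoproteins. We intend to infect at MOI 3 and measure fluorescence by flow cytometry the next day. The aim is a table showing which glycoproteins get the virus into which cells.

Put every virus on every line from the start, with uninfected wells to set the gate. Screening with VSV-G first would save plates but lose real positives: SNB-75 and RXF-393 resist it, yet Beatrice Hill virus G carries the same core into both efficiently. The host feature behind this is unidentified. Each line also resists at least one tibrovirus glycoprotein, so a shortlist can miss the ones that work. Keep any line that any envelope infects strongly. Dividing by VSV-G inflates scores wherever it performs poorly, so fill your table with percentages of positive cells, giving VSV-G its own column.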